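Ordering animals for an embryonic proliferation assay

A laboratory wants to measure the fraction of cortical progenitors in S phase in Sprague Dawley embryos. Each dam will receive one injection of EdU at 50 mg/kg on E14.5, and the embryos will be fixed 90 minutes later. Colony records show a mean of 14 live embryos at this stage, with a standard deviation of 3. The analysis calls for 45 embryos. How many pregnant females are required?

The colony records can be used as they stand. Allow for ordinary variation by finding the smallest number of dams, n, for which n × m − 1.645 × s × √n reaches the target, where m is the mean litter size and s is its standard deviation. This gives roughly 95% assurance.

Three dams give 42 − 8.5, or about 33 embryos, which is too few. Four give 56 − 9.9, or about 46. The laboratory should therefore obtain four confirmed pregnant females and keep its planned dose.

Untreated averages can mislead when rats receive more than about 25 mg/kg of EdU and then carry to term. The incorporated label can damage cells over later divisions, so fewer pups may be born, and the first remedy in such experiments is a lower dose. Here, however, the embryos are fixed after 90 minutes. Those divisions never take place, and there is no time for the litter to shrink through them. No additional animals are needed to cover that loss.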